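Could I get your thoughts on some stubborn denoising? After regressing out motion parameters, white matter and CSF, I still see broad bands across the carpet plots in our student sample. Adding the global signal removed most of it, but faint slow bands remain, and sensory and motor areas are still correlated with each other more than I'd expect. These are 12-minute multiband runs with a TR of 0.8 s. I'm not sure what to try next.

The likeliest culprit is slow fluctuation driven by breathing and CO2. It appears in different regions up to seconds apart, so global signal regression leaves shifted copies behind, and sensory and motor areas, which tend to be early, stay correlated.

I'd try rapidtide, which estimates and removes this signal at each voxel's own delay. Run it on motion-corrected data before global signal regression, starting with a 0.009 to 0.15 Hz band and lags of about ±10 s. An orderly delay map, with fading bands afterwards, supports the diagnosis. Sorting carpet rows by delay makes this easy to see, because the bands should tilt.

Cortical delays may reflect local haemodynamic response timing more than blood travel, so network signals can keep them after cleanup. This is unsettled, so check whether lags within each cleaned network still match the delay map before treating them as neural.

If the bands persist, consider these:

- Drowsiness is common in students and increases sensorimotor and visual coupling. Compare the first and last four minutes. Growth over the run suggests sleepiness, though systemic signals also grow, so check any eye video or sleep reports before trimming runs.
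- Residual motion is likelier if bands follow displacement spikes. Filter respiration (roughly 0.2 to 0.5 Hz) from the motion traces, then censor above about 0.2 mm.
- Filtering and regressing separately can reintroduce noise, so do them in one model.

My fallback would be ICA-FIX, plus respiratory regressors if you recorded breathing. Some sensory and motor coupling is real, so stop when connectivity no longer tracks motion or breathing, even if faint bands remain.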